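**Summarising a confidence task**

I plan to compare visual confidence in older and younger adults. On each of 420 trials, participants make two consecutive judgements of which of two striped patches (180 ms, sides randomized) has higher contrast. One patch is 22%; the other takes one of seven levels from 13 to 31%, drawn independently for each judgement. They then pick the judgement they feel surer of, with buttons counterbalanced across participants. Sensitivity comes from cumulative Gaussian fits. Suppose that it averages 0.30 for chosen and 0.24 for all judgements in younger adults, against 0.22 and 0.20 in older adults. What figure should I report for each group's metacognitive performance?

Let's start with what we are comparing. If confidence tracks the quality of a decision, chosen judgements should give a steeper psychometric function than all judgements together. The gains are 0.06 and 0.02, but the groups start from different baselines, so we divide each gain by its own baseline.

Does that division really cancel the difference in vision? Both groups see the same contrasts, which are slightly harder for older adults, and the benefit available from choosing depends on the spread of difficulty. Taking sensitivity as the inverse standard deviation in contrast points, our largest difference of nine points is about 2.2 noise units for younger adults and 1.8 for older adults. Both span guessing to nearly perfect performance. An ideal chooser would gain very roughly 50% in either case, with only a few points between them. The cancellation is imperfect, but the remainder is too small to explain the gap.

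We might also worry that people favour the first or second judgement, which counterbalancing buttons would not prevent. Because contrasts are drawn independently, neither position is systematically easier, so such a preference dilutes the gain. How much would we need? To shrink 25% to 10%, older adults would have to choose purely by position on roughly 60% of trials, giving about an 80:20 split if younger adults were unbiased. A mild preference mostly settles near ties, where the choice matters little. Nothing here suggests anything so extreme, and each person's choice proportions would reveal it.

So we report the confidence modulation index, 100 × (chosen sensitivity − overall sensitivity) / overall sensitivity, which is about 25% for younger adults and 10% for older adults. For the final figures, we calculate it per participant and then average, which may shift the values slightly. Both groups show informative confidence on average, with a smaller benefit in older adults.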